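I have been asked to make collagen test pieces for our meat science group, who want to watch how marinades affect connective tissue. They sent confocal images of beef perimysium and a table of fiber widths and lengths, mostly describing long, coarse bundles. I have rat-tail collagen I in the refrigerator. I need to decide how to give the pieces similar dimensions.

My instinct is to gel at 4 °C, but crowding should get me closer. Plain collagen would be finest of all. I need 8 kDa polyethylene glycol at 100% fractional volume occupancy, since bigger chains at that occupancy make shorter, narrower fibers, perhaps by raising viscosity. I will mix a roughly 400 mg/mL stock equally with neutralized 2.25 mg/mL collagen, allow an hour at 37 °C and wash twice in PBS. The evidence is narrow, so I will measure my first batch against the beef images.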